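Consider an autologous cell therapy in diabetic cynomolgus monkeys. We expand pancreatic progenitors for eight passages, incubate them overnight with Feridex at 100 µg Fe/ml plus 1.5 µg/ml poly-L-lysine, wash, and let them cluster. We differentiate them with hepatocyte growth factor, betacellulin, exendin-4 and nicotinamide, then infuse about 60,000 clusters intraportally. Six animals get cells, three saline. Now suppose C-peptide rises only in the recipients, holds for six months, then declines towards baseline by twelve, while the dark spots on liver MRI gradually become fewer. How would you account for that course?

C-peptide is released with the body's own insulin and is absent from injected insulin, so it reports working beta cells. Feridex is held in endosomes and darkens the MRI signal wherever the iron remains. We might ask whether that iron hampered differentiation, but the rise in recipients alone, sustained for six months, tells us that labelled progenitors did yield functional cells. Any penalty would have lowered output from the outset, and would hardly explain a decline beginning half a year later.

We therefore read the course as successful engraftment followed by gradual loss of functioning graft. The dwindling spots fit the loss of clusters and eventual clearance of their iron, although C-peptide is our better measure of function. Because the cells are autologous, we would not expect allograft rejection. More likely, a modest mass of incompletely mature cells wears out under sustained metabolic demand in the liver and is not replenished. Staining liver sections for insulin and iron would help us distinguish clusters that have disappeared from those that have stopped making insulin.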